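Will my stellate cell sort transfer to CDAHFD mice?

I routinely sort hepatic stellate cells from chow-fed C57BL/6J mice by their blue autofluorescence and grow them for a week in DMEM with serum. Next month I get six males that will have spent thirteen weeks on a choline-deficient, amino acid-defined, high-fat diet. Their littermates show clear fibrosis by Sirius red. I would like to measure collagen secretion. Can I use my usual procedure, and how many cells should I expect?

Budget for a couple of hundred thousand cells per liver, with about a fifth dead. However, your usual procedure could lose them all to bacteria. These livers probably carry organisms from the gut, so cultures can fail repeatedly despite filtered reagents and technique that is adequate for chow mice.

**Fix the buffers first.** Put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in the digestion, wash, gradient, staining and sorting solutions. Only the opening EGTA perfusion is exempt. This lowers the bacterial load without guaranteeing sterility, so continue antibiotics in your DMEM. Give controls the same exposure, because effects over a week have not been tested.

**Rehearse with one mouse.** Experience with this problem is limited, so include a chow preparation and a cell-free buffer well and check them every day. If only the diet culture grows bacteria, suspect the tissue and run liver 16S qPCR.

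**Digest harder.** Deliver 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min, then give the minced tissue 25 minutes at 37°C. Spin for 15 minutes at 600 g and take off the fat. Wash with PBS, since Gey's solution can lose cells, and proceed to Nycodenz.

**Add a green gate.** Fibrosis does not strip every stellate cell of droplets. Around a third of your gradient cells may be swollen with droplets that fluoresce green at 488 nm excitation as well as blue at 405 nm. Blue alone can therefore mix populations. Set the green boundary using chow cells.

**Sort gently.** These cells break easily, so use a 100 µm nozzle at 25 psi. Plot 561 nm side scatter linearly, start with medium scatter and inspect trial fractions. You want distinct droplets, as opaque, diffusely bright cells are probably damaged. Finish the same day and use a hemocytometer, because event counts overstate recovery.

**Verify identity.** The green cells seem to be stellate cells but share features with macrophages. Co-stain for desmin, CD45 and F4/80, avoiding green fluorophores.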